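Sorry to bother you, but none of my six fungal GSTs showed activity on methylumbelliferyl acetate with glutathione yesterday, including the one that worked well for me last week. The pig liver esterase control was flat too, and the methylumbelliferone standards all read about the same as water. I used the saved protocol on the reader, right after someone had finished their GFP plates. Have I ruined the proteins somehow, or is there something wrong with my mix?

Your proteins are very probably fine, and I suspect the reader was still set up for GFP. The standards are the clue: methylumbelliferone fluoresces without any enzyme or glutathione, so damaged protein can't explain why they read like water. GFP settings, around 485 nm excitation and 520 nm emission, would miss it almost completely.

Look at the settings recorded in yesterday's data file. You want excitation near 360 nm and emission near 450 nm. If the reader uses filters, check which filters or cube are physically installed, because a saved protocol may not notice a swap. Also confirm top reading for solid black plates, and that the gain hasn't been turned down.

Before using more protein, read just buffer and a few standards, say 0.1, 1 and 10 µM. If they are still flat, hold the plate under a 365 nm UV lamp, with eye protection. A blue glow in the strongest standard points to the reader, so try another instrument or ask whoever looks after it. If there is no glow, make fresh standards and check the buffer pH, since the dye is much dimmer in acid and unneutralised glutathione can acidify a weak buffer.

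Once the standards read properly, run the esterase and last week's good GST, then all six. Set up fresh reactions, as the ester in yesterday's plate will have kept hydrolysing.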